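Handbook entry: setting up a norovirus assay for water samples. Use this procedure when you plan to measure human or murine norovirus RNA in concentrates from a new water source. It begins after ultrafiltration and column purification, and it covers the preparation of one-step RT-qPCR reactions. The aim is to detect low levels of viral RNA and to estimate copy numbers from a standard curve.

1. Start with T4 gene 32 protein (gp32) at 25 ng/µL. It takes several cycles off norovirus Ct in one purified source-water concentrate, if not more widely, while BSA alone takes off about one at most. Non-acetylated BSA at 400 ng/µL may accompany it.

2. Do not swap in GC-RICH solution or 1 M betaine, since either can cost positive reactions.

3. Test the benefit, because experience with gp32 varies from lab to lab. Spike a difficult extract and clean water equally with target RNA. Run triplicates of each on one plate, in your usual mix with and without gp32. Add unspiked extract and no-template wells to reveal background and contamination.

4. Plan an RNA-spiked control for each extract, because additives do not guarantee a normal signal. If it lags water by over about two cycles, try dilution or repurification and retest.

5. Choose one mix for standards and samples, so that any general boost cannot exaggerate copy numbers. Include gp32 if it rescues the spiked extract or lowers its Ct beyond replicate variation, and otherwise leave it out.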